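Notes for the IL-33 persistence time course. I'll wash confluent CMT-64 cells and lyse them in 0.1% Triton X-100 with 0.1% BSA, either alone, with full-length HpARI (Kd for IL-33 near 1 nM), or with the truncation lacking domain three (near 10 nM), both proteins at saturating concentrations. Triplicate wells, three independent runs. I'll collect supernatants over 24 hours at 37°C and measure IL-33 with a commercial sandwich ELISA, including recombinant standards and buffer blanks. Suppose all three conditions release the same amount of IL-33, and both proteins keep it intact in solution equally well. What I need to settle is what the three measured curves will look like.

Let's draw what is in the wells first. Triton releases stored IL-33 quickly. Alone, it is then lost through oxidation and proteolysis over hours, although the kit may still recognize some oxidized protein. With either HpARI protein, we have assumed that it stays intact, so the true amounts form two overlapping plateaus.

Now we ask what the ELISA sees. At saturation, nearly all that IL-33 is bound, whereas our standards are free cytokine. A sandwich assay needs two accessible epitopes on a domain of only about 18 kDa, and covering either one removes the signal. Full-length HpARI occupies a substantial surface, with domain three obstructing receptor binding, so overlap with an antibody site is quite likely. Our standards and blanks would not reveal it.

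Would dilution and washing free the cytokine? With a Kd near 1 nM, even 10 nM of HpARI remaining during capture leaves roughly 90% bound in solution. The truncation at that concentration leaves about half bound, probably dissociates faster, and covers less surface. Capture antibody can pull both equilibria over, but should compete much more successfully with the truncation. Equal protection therefore need not give equal readings.

So we should most likely draw three different curves. Lysis alone peaks early and declines. The truncation gives a high, sustained signal, perhaps somewhat under-reported, that exceeds the control at later times. Full-length HpARI reads low throughout, possibly near background, despite preserving just as much IL-33. The extent of masking depends on the kit's epitopes, so we should first mix a fixed amount of recombinant IL-33 with each protein in lysis buffer and measure recovery at our actual dilutions. We should also follow the time course by denaturing western blot, where the two HpARI conditions should look alike.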